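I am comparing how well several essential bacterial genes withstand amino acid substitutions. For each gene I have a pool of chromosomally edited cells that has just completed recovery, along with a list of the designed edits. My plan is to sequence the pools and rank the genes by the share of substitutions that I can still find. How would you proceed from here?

Ranking now would partly measure how slowly each gene's nonfunctional variants vanish, since they can outlast recovery. Save a baseline, then keep every pool growing exponentially for roughly 15 further generations, transferring about 1,000 edited cells per variant. Sequence every five generations at similar depth, and track the share of edits under about ten reads. Once that share is nearly constant for all genes, compute detected over designed substitutions at the same generation for each. If even one pool is still losing variants, postpone the endpoint for them all.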